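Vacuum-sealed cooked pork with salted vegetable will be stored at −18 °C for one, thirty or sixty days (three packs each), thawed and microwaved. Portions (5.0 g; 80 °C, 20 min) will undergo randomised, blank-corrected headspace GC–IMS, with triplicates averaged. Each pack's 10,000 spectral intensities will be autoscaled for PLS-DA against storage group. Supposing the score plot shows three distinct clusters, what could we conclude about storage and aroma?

Once the triplicates are averaged, I have nine independent packs, each described by 10,000 intensities. Nine centred points span at most eight dimensions, and with so many variables there will almost always be directions that separate any three groups of three. PLS-DA is given the labels and searches for exactly those directions. Autoscaling helps it along by giving noisy baseline points the same variance as real peaks.

Could that account for the whole picture? Roughly 500 intensities would pass a 5% significance threshold by chance alone. Neighbouring points are correlated, but even a few hundred independent features would offer plenty of accidental group differences. I'd therefore expect tidy clusters with shuffled labels too. Randomisation and blank correction don't prevent this.

I also wonder how closely the measurement represents aroma. Lipid oxidation can continue slowly in salted, cooked pork at −18 °C, although vacuum packing limits it, so real changes are plausible. However, headspace generated at 80 °C and weighted by ionisation response needn't match what someone smells. Even a real peak difference would have to involve an odour-active compound changing by a perceptible amount.

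From the three clusters alone, I could conclude essentially nothing about whether storage changes aroma, and the model's top-ranked markers would be equally unproven. I'd integrate the spectra into actual peaks, inspect an unsupervised PCA, and test prediction by leaving out whole packs, repeating scaling and any feature selection inside each fold. I'd then compare that performance across all 280 distinct ways of dividing nine packs into three groups of three. If the true grouping stands out and predicts new packs, that would support a storage-related change in volatiles. Calling it an aroma change would still need a sensory comparison.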